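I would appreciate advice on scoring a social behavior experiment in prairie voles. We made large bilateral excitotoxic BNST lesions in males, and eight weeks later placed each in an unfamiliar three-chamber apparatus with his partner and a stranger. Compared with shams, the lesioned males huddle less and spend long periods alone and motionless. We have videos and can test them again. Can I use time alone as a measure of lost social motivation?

First establish whether those motionless periods are seizures or their aftermath. Your lesions remove mostly GABAergic neurons, whose chronic loss can make mice epileptic, apparently with new surroundings as a trigger. Whether voles respond similarly is uncertain, and video misses subtle events.

Record synchronized video-EEG in both groups for several home-cage days, then through transfer and testing. Check immobile bouts for spikes or large discharges followed by flattening. Report seizure incidence, and analyze time alone with and without the intervals from onset to EEG recovery. Chronic epilepsy could still explain any remaining difference.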